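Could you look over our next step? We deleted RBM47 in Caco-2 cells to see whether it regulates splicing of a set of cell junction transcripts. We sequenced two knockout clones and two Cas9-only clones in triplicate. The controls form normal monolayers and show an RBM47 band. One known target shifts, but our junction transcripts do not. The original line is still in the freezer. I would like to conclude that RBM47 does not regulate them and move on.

Thaw the original line first. Selected controls can look healthy and show a band while making far less protein than their parent, leaving only the most sensitive targets to respond to knockout.

Grow all the lines together and quantify RBM47 on one blot against 100%, 50%, 25% and 12.5% parental lysate, with a loading marker. If the controls match the parent, this concern recedes. If they are low, remeasure spliced fractions using parental cells and controls that do match. Meanwhile, report no detectable difference between these clones, with regulation at normal levels unresolved.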